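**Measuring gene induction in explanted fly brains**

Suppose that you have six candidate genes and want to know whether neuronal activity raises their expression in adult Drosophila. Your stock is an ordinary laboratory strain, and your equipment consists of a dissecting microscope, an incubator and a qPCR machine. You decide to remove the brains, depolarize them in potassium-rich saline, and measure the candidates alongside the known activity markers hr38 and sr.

The most consequential choice is when to stop the incubation. It is tempting to use 60 minutes, as is customary after optogenetic or thermogenetic firing. For reasons not yet understood, however, explanted brains respond more slowly to KCl. At one hour, hr38 is only two to three times its baseline, sr has not even doubled, and most induced genes are stress genes. A true activity gene can then look unresponsive, while a stress gene looks promising. By about 90 minutes, the response is both broader and stronger.

Optogenetic stimulation of living flies, with harvest at an hour, is preferable when a very large response is needed. With KCl, proceed as follows.

1. Make saline containing 85–90 mM KCl, and balance the added potassium by omitting an equal molar amount of NaCl.

2. Divide the brains into three groups, each with replicate pools. Lyse one group at once, place another in normal saline, and place the third in high KCl. The two controls allow incubation stress to be distinguished from depolarization.

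3. Incubate the latter two groups continuously for 90 minutes, and lyse them without delay.

4. If brains are plentiful, also collect at 60 and 120 minutes. Adopt the earliest time at which markers are clearly elevated and stress transcripts no longer predominate. This check is worthwhile because the evidence is sparse and the peak has not been located.

5. Examine hr38 before the candidates. Its expected shift in cycles equals log2(fold change), so a doubling moves it just one cycle. Judge that shift against replicate variation. Weak markers with strong heat-shock expression may mean only that harvest came too soon.

6. Retest promising candidates with a different stimulus, because most induced genes are not shared across all stimulation methods.

This schedule concerns mRNA from whole adult fly brains. Establish the timing separately for nascent RNA or mammalian cultures, and validate the markers before studying a single cell type, since they can fail in PDF-expressing clock neurons.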